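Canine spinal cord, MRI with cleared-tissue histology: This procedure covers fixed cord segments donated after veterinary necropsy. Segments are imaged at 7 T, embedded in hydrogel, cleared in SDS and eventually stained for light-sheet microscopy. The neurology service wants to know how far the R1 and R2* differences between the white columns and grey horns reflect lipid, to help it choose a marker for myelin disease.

The natural first attempt is to image in PBS before and after clearing and assign whatever contrast vanishes to lipid. That probably gives lipid too much credit. Cleared tissue can occupy up to about three times its former volume and stays enlarged in PBS, so even its surviving constituents produce less contrast.

1. Map both rates in PBS before embedding. Record grey and white volumes and include a vial of medium at this and every later session, so that tissue changes can be distinguished from changes in the bath.
2. Clear, wash out the SDS and repeat in PBS. This provides the comparison at matched buffer.
3. Transfer to 47.5% 2,2′-thiodiethanol (TDE), wait for stable volume and rates, and scan before any staining. Never skip this step, because shrinking the segment may bring back contrast that appeared to have been extracted.
4. Verify that horns and columns are both close to their initial volumes. Only then is the comparison volume-matched.
5. For each rate, take C = R(columns) − R(horns). Give the service 1 − C(after)/C(baseline) for both media, since each controls a different variable.
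6. As a rough, unvalidated cross-check, subtract the vial's rate from each tissue's rate, multiply by that tissue's current-to-baseline volume ratio and recalculate C. Similar corrected values in PBS and TDE favour dilution. A mismatch points to solvent effects or an inadequate model.
7. Examine the TDE vial and the echo decay curves, because the solvent contributes protons and affects relaxation.
8. Test neighbouring tissue for remaining lipid and lost iron. The columns clear slowest, and iron removal especially lowers R2*.

Do not label either result a pure lipid fraction. Support for recovery in TDE is slight, comes from aged human brain and leaves shrinkage entangled with solvent effects. Establish on a spare segment how much returns for each rate in dog cord.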